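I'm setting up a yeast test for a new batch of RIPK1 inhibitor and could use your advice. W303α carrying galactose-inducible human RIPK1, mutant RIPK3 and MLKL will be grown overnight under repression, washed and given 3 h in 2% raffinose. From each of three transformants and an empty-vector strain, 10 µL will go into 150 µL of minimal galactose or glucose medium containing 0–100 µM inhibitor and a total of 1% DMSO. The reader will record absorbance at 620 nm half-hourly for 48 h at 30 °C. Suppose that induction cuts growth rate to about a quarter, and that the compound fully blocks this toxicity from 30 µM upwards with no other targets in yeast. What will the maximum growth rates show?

Solvent is one thing to weigh, because DMSO can slow yeast. At 1%, though, the effect is usually slight, and you have the same amount in every well, including those without inhibitor. It would have to suppress growth severely, or selectively in rescued cells, to hide a fourfold difference. That is unlikely, and your empty-vector wells provide the matching reference.

I also considered whether cells could grow quickly before the toxic proteins accumulate, inflating the maximum rate. Your wash and raffinose step relieve glucose repression, so induction should begin promptly. The transfer carries over only about 0.125% raffinose, which does not appreciably repress the GAL promoter. Any early burst should be short and close to the absorbance baseline, so fitting background-subtracted log absorbance over several hours should keep it from setting the maximum.

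At the other end of the run, cells that have lost expression could outgrow the poisoned population. They would need to become a large share of the well to alter the measured slope. Overnight repression gives them little advantage beforehand, so rare escapers should matter late, if at all. Maintain selection for any plasmids, and treat a late acceleration in an individual well as escape rather than rescue.

I would expect a clear dose-dependent rescue. In galactose without inhibitor, your three transformants should show maximum rates around a quarter of the empty-vector rate. Rates should rise through the partially effective concentrations and plateau from 30 to 100 µM at about the empty-vector galactose rate, roughly a fourfold increase. The empty-vector strain in either sugar and the transformants in glucose should show essentially flat dose responses. Judge full rescue against the empty vector in galactose, since even healthy yeast usually grow more slowly on galactose than on glucose. The test should work as you have planned it.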